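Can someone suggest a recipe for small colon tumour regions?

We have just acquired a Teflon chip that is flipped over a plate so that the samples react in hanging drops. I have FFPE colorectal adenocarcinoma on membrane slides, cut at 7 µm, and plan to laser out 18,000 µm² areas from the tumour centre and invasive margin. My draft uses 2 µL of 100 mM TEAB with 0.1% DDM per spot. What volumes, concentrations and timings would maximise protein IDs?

Your IDs come from whatever peptides survive extraction, digestion and contact with surfaces. In a tube, the walls take a large share, which is why DDM helps. A hanging drop touches only a small patch of Teflon, so that benefit probably disappears. Expect the most IDs with no DDM and progressively fewer as you add it. It also lowers the surface tension holding the drop, although that may not explain the whole loss.

So remove the DDM altogether, dilute the buffer and enlarge the drop. At roughly 0.13 µL of evaporation per minute in open air, 2 µL will not last.

1. Put 13 µL of aqueous 25 mM TEAB on each piece. To cut directly into liquid, use 15 µL and finish in 40 minutes.
2. Flip the chip onto a chilled 96-well plate, where trapped vapour limits drying.
3. Give it 40 minutes on a 90 °C block with the lid off and five minutes to cool. The drops should still hang, only about 1 µL smaller.
4. Pipette in 2.5 µL of trypsin/Lys-C at 10 ng/µL.
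5. Leave the drops hanging at 37 °C for an hour. Longer is unlikely to help, and on-tip digestion may halve your IDs.
6. Quench with 1 µL of 10% formic acid, then centrifuge into conditioned C18 tips for one minute at 800 × g.
7. Turn off fixed cysteine alkylation in your search.

Not every lab sees the detergent penalty, so check it in colon, especially if membrane proteins are your focus. Run five or more neighbouring areas with DDM and as many without, along with reagent and bare-membrane blanks. Search the groups separately and compare IDs, CVs and missed cleavages. Keep DDM in your tube protocols.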